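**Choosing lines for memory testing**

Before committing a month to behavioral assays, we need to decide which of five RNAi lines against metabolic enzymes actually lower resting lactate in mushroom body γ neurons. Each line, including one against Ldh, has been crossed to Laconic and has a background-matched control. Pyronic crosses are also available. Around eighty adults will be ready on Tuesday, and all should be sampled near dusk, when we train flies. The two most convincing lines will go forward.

Eighty brains at dusk is more than one live rig can handle before circadian time drifts. The shortlist could end up reflecting imaging order. Live imaging is unnecessary here, because Laconic and Pyronic still report relative resting differences after brief cold fixation.

1. **Establish sensitivity beforehand.** Bathe fresh brains in 40 mM lactate or PBS, then process them as below. Lactate should lower the Laconic ratio. The shift and scatter guide sample size, and without a shift no line can be called negative.
2. **Dissect in PBS at dusk.** Share the work, interleave genotypes, and keep the delay before fixation short and equal, because living tissue keeps metabolizing.
3. **Fix in ice-cold 4% paraformaldehyde for 40 minutes.** Anything from 30 to 45 minutes is suitable, but a single duration keeps groups comparable.
4. **Rinse and mount in one medium.** If imaging waits until Wednesday, keep slides dark at 4°C alongside lactate and PBS controls, because storage life is not established.
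5. **Image native sensor fluorescence.** Excite near 458 nm, collect both emissions, and unmix linearly so that background does not distort the ratio.
6. **Calculate R = YFP/CFP per lobe, with one value per brain.** Pooling lobes can hide a local effect. Binding reduces FRET, so you want lines with higher γ-lobe R than their controls.
7. **Check the Ldh line.** Expect higher R in γ, consistent with Ldh maintaining resting lactate there, and no change in α, where the enzyme is scarce.
8. **Repeat promising lines with Pyronic.** Ldh knockdown should lower its R. Opposite shifts argue against a common artifact, although other enzymes need not give this pattern.
9. **Advance the two lines with the clearest reproducible increases in Laconic R.** Do not convert these to percentage lactate loss. Evidence for the procedure is limited, and fixation may shrink the response by an unknown amount.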